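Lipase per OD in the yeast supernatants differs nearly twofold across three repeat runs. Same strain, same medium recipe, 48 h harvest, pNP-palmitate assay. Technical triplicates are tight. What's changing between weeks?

My best bet is the pNP-palmitate emulsion, followed by the state of the cultures at 48 h. Tight triplicates only show consistent pipetting, since they share both. To separate the two, assay saved supernatants from all three runs together with one substrate preparation. If the gap disappears, it came from the assay. If it persists, suspect the cultures, provided the samples were stored alike. With nothing saved, test one supernatant against three independently made emulsions.

The substrate is barely soluble and lipase acts at the droplet surface, so mixing and emulsion age change the rate. Dissolve it fully at about 3 mg/mL in isopropanol, add one part slowly to nine parts of warm, stirred buffer with your usual emulsifier, and use it after a fixed, short interval. Set the pH at assay temperature, because both activity and nitrophenol color depend on it. Measure initial rates against a substrate blank and nitrophenol standards.

On the culture side, 48 h can fall before the lipase peak one week and after it the next, as glucose runs out, pH drifts and proteases accumulate. Start from a fresh plate, fix the preculture age and inoculate at the same OD, say 0.1, with identical flasks, fill volumes and shaking. Use single lots of peptone, yeast extract and any inducing oil, dispensing the oil into each flask separately. Next time, sample three flasks at 24, 36, 48 and 60 h and record the pH. If activity is changing steeply at 48 h, harvest by growth stage instead.

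Also look at activity per mL and OD separately in your existing data. If only OD varies, check for settling, oil droplets or readings above the linear range, and use washed, diluted cells or dry weight. If the biomass difference is real, secreted activity may be leveling off with density, making denser cultures look worse per OD. Check this for your yeast across several final densities at 48 h, and report activity per mL alongside OD if it stays flat.

From now on, include a single-use frozen aliquot of one reference lipase on every plate to expose assay drift. If some weekly variation remains, compare conditions within each run and treat run as a block in the analysis.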